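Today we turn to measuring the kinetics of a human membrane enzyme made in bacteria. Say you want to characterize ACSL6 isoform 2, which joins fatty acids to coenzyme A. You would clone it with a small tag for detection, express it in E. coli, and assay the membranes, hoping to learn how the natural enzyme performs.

You may be tempted to tag the C-terminus, sparing the predicted membrane anchor at the front. But in E. coli membranes, this enzyme is roughly ten times less active with a C-terminal S-tag than with N-terminal hexahistidine. How much of that is position and how much is the tag itself remains an open question. Results vary among laboratories, too, so test your own construct. Tag the N-terminus by default, leave the C-terminus untouched, and compare rates per enzyme with an active untagged version. Report your tagged kinetics as native only when the two agree.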